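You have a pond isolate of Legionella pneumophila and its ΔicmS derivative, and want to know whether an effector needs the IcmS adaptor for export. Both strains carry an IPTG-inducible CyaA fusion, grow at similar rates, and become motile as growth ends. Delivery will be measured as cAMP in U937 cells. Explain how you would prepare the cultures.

The design equates losing a protein with losing one of its functions. Because cellular activities rest on common supports, an intervention can remove several, and the combined defect is then attributed to one. Thus a drug blocking the kinase S6K1 also alters its phosphorylation, and may lower tubulin acetylation through that change rather than through lost catalysis.

Here the common support is DotL, the coupling protein of the Dot/Icm exporter. In the laboratory background, ΔicmS cells degrade it upon entering stationary phase, reducing export even of adaptor-independent effectors. The isolate may behave likewise, although this needs checking. If so, customary motile cultures would exaggerate dependence, and matching their phases would not help, since only the mutant is affected.

I would therefore sample both strains hourly through growth and immunoblot equal cell amounts for DotL. Dot/Icm already functions in exponentially growing laboratory strains, which I would confirm in the isolate using RalF, an independent effector that both strains should deliver equally. For the assay, I would induce in early exponential phase for about 2.5 hours, verify comparable fusion levels, and harvest in late exponential phase, while the mutant's DotL still matches its parent's.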